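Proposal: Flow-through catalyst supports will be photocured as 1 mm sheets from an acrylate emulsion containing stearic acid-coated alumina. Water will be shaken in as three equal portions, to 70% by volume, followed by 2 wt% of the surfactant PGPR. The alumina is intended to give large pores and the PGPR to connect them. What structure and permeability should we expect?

Review: You assign separate jobs to two ingredients that work at the same surface, and let one finish before the other starts. Whichever settles there first may exclude the other, leaving a product that reflects only one of them.

I would therefore suspect a stable emulsion that cures into large, mostly closed pores, with little flow. That can happen in redox-cured hydroxyapatite foams, probably because a low surfactant dose barely enters completed particle shells. Experience elsewhere is inconsistent, and your alumina and photocuring may behave differently, but poor flow wouldn't prove these stabilizers unsuitable.

I suggest thinning the PGPR with an equal mass of your monomer and introducing it between the second and third water portions. The idea is that most particles are anchored by then, while the remaining water makes new surface for the surfactant. Moving it right to the beginning risks losing the emulsion. Retain the shaking, as centrifugal mixers can fail with particles. Before promising any permeability, prepare sheets with initial, intermediate and final addition at 2 wt%, measure flow, and inspect their fracture faces for openings by electron microscopy.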